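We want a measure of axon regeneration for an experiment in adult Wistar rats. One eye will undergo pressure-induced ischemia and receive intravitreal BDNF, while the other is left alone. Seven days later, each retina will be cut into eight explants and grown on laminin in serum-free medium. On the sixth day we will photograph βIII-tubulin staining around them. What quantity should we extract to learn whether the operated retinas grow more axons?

Begin with what makes a pixel bright. The antibody labels βIII-tubulin in any cell that contains it. Both axons and glia leave an explant, and some glia express this protein. The measured area is therefore

T = A + G,

where A is the area covered by axons and G is the additional area covered by labeled glia. Between operated and untouched eyes,

ΔT = ΔA + ΔG.

Reading ΔT as regeneration assumes that ΔG is negligible. Yet ischemia with injection increases glial outgrowth, leaving dozens of tubulin-positive glia around a typical explant where controls have a handful. We cannot convert those numbers into a correction, because glial tubulin lies mainly around the nucleus and its share of T is unknown. Nor can we dismiss ΔT as wholly glial, since A may rise too.

We therefore need a second label, and GFAP identifies the glia. It is tempting to delete every GFAP-positive pixel, but axons often grow along glial processes. If O is the axonal area overlapping GFAP, deletion leaves A − O, which penalizes explants whose axons have more glia to follow.

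Identity must thus be assigned to whole fibers, which leads to this procedure.

1. After six days, stain for βIII-tubulin, GFAP and nuclei.
2. Code the images to hide the condition.
3. Draw a boundary 200 µm beyond the edge, encircling the explant.
4. Trace the fibers that pass it, following each through any contact with glia.
5. Count those that are tubulin-positive and GFAP-negative.
6. Record glial outgrowth and double-positive cells as separate quantities.

This count is used in practice, although the argument above stands in place of any side-by-side validation against area.

The design follows similar reasoning. The glial response probably comes from ischemia, but could come from the needle or injection, so include punctured, injected shams before crediting ischemia with a difference. Vehicle-injected ischemic eyes will isolate the effect of BDNF. Co-stain them all, average within each retina, and compare the groups by axon count.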